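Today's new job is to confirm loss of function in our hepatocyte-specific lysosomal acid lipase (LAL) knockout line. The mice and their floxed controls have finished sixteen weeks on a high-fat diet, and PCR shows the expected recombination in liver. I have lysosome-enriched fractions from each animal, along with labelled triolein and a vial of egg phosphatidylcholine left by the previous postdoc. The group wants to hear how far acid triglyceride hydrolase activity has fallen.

First I must get negatively charged phospholipid into the substrate, which means ordering phosphatidylinositol (PI). I will emulsify 300 µM triolein with 45 µM phosphatidylcholine/PI (3:1 molar), including 17 µM bis(monoacylglycero)phosphate if we can get it. Using only the vial I was left would underactivate LAL while the liver's other acid lipases carried on. A good knockout could then read near 100% of control, and we might blame the Cre.

For the pilot, I will split each fraction between the PI emulsion and plain phosphatidylcholine, using 50 µg protein for an hour at 37 °C and pH 4.5, with detergent held constant. Parallel tubes will receive vehicle, 20 µM Lalistat 2 or 20 µM orlistat. The drop with Lalistat estimates LAL, and orlistat should abolish most of the total.

I expect PI to separate the groups better, although little is known about how diet changes the gap. These fatty livers also need their lysosomal enrichment verified. Some Lalistat-sensitive activity may survive a successful deletion, because other cells still make LAL and may supply it to hepatocytes.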